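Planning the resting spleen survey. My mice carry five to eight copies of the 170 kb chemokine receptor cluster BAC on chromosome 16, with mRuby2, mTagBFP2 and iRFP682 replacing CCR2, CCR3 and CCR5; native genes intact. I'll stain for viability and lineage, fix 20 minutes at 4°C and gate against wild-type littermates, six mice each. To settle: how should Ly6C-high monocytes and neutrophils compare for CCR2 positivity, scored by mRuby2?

A Ly6C-high monocyte reaches the spleen having already expressed CCR2 strongly, since it used that receptor to leave the marrow. The large BAC should retain the regulatory sequences that drive this expression, so the cell has been accumulating mRuby2 from several copies. Its native receptors remain intact, and it should migrate normally. A resting neutrophil relies mainly on CXCR2 and CXCR4 and transcribes little or no Ccr2.

During dissection, dissociation and staining, the monocyte may encounter chemokines and internalise surface CCR2. That could weaken antibody staining, but it does not remove a stable intracellular fluorescent protein. The neutrophil may become activated by handling, but making and maturing enough new mRuby2 to score positive would take hours in the warm. Twenty minutes of cold formaldehyde fixation may dim the reporter somewhat, but is unlikely to push a bright population into the wild-type gate. Both cells should therefore still display their state in the animal.

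The neutrophil could conceivably carry reporter inherited from a progenitor, or made by weak leakage from the multicopy array. To change the comparison, this would have to lift much of the population above background. Repeated divisions and several days of maturation should dilute inherited protein, and BACs of this size are fairly resistant to position effects, so a dim tail is the most that is likely. Neutrophil autofluorescence is accounted for by setting the threshold on the same population in identically fixed littermates.

The large majority of Ly6C-high monocytes, roughly 80–95% or more, should be mRuby2-positive, while neutrophils should be essentially negative, at a few percent or less. Neutrophils should be identified by Ly6G and doublets excluded, because they also carry Ly6C. The result reports Ccr2 transcription and should agree well with the expected receptor pattern in these two populations.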